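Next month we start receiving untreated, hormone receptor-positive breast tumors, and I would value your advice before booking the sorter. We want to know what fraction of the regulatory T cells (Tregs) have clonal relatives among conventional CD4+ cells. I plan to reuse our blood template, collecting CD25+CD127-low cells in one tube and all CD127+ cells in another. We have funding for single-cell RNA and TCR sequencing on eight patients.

Collect CD25+CD127+ cells as a separate population. In breast tumors they can look like activated Tregs and share many clones with them, so your CD127+ tube could produce substantial "conventional" sharing even where CD25-negative cells share nothing.

Your other two populations should be CD25+CD127-low cells and CD25-negative cells at any CD127 level. If yields are poor, index-sort all CD4+ T cells and assign them afterward. Measure purity, since slight carryover of a large clone can mimic sharing.

Next, test identity in each tumor, as this expectation comes from little data. Double-positive cells that are Treg-like should stand apart from CD25-negative cells through FOXP3, CTLA4, CCR8 and LAYN, with lower but detectable IL7R. Examine individual cells, because averages can conceal a mixture.

To get your fraction, divide the number of Tregs whose clone appears among CD25-negative cells by all Tregs with a recovered receptor. Repeat for clones appearing among double-positive cells. Report both per patient, alongside the three pairwise Morisita–Horn similarities and clones spanning all three populations. None of this demonstrates suppression or which population arose from which.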